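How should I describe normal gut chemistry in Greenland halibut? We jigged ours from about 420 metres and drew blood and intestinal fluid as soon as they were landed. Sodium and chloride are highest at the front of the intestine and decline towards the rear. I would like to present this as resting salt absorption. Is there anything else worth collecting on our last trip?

Bring fish back alive, if they survive ascent, and let them recover in aerated seawater at bottom temperature. Sample from about nine days onward until values plateau, leaving them unfed and unhandled for at least four days beforehand. Use those for resting estimates.

Even without a swim bladder, a fish hauled up for a few minutes probably takes seawater into its intestine. This raises anterior sodium, chloride and osmolality and dilutes magnesium, which could explain your gradient. Report your existing samples as a post-capture comparison, since alone they cannot establish resting absorption.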